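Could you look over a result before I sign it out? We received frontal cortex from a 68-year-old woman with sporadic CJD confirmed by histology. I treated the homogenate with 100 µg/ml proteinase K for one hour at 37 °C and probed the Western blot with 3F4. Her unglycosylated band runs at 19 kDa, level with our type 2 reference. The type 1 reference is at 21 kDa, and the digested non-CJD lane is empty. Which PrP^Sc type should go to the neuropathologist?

Report type 2.

A 19 kDa band can mislead when it comes from a mild digest, around 5–10 µg/ml proteinase K, probed with 1E4. Under those conditions, both type 1 PrP^Sc and largely protease-sensitive abnormal PrP can resemble type 2. You used 3F4 after 100 µg/ml, which is conventional stringent typing, and that artifact has not been shown there. Your controls also confirm that the enzyme cleared normal PrP and that the gel separates the two types.

You can therefore finish in the ordinary way.

1. Save the image with the patient's lane and all three controls visible, since the assignment rests on that alignment.
2. Record the brain region, antibody, enzyme concentration, incubation time and temperature.
3. Write, "Frontal cortex contains protease-resistant PrP with an unglycosylated fragment of 19 kDa, corresponding to type 2."
4. Pass this on to be combined with the histology and PRNP codon 129 genotype for the full subtype.

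Nothing here calls for spending more tissue on additional digests.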